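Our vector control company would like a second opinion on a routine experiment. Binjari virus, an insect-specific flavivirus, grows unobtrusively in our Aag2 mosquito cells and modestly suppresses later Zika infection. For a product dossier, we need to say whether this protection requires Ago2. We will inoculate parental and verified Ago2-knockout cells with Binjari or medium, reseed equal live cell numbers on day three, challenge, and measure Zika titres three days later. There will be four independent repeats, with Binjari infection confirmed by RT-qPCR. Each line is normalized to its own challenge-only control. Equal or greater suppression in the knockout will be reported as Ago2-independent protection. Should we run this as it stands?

Normalizing each line to its own challenge-only control handles any baseline difference in Zika growth, and four repeats with a verified knockout are reasonable. Reseeding equal live numbers corrects for cell loss up to day three. What remains is the assumption that Binjari leaves both lines equally healthy for the following three days.

Its unobtrusive behaviour is known from parental Aag2 cells, which have working RNA interference. Ago2 is central to that defence, and may be the very reason the infection is quiet. Without it, Binjari could reach much higher levels and slow growth or kill cells. Cells that count as live on day three may already be heavily infected and deteriorate after reseeding, exactly when Zika needs them.

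Zika titres would then fall because the culture is failing. The challenge-only knockout control has no Binjari, so normalization would not remove that effect, and RT-qPCR confirmation says nothing about cell health. Worse, the artefact gives equal or greater suppression, precisely the outcome to be reported as Ago2-independent protection. A real Ago2-dependent effect in the parental line could be replaced by damage in the knockout without anyone noticing. Because the original suppression is modest, even moderate damage could do it.

Could the knockout tolerate Binjari anyway? It might, since some mosquito cells with defective RNA interference sustain heavy infections. I cannot call injury certain, but it is plausible enough that I would not use this decision rule for a dossier.

I would run the experiment with added Binjari-only and medium-only wells for both lines, reseeded identically, and measure viable cell numbers and metabolic activity through day six. If the infected knockout stays as healthy as its control and still suppresses Zika, reporting that protection can occur without Ago2 is justified. If it declines, the comparison should be reported as inconclusive about Ago2, however strong the suppression looks.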